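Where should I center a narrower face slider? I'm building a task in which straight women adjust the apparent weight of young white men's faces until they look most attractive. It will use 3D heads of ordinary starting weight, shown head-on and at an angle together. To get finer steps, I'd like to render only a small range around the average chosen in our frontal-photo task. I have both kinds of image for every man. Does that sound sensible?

Pilot the 3D heads on a wide range before you narrow anything. For faces like these starting at BMI 22, women's choices in front plus half-profile 3D average roughly 1.4 BMI units above their choices in frontal photos. They slim the photos and leave the heads about where they started. A tight window around the photo average could therefore cut off many of the settings your raters would have picked.

Give the same pilot raters both kinds of image in randomly ordered blocks, allowing four units each way. Work out 3D minus photo for each rater and average the results. That tells you how far the photo value would need moving for your stimuli. If your start is near 22, adding 1.4 is a reasonable guess in the meantime.

Also run a second wide range with a different midpoint. People who care little about weight can average out at the middle of any slider, which looks just like a preference.

If the 3D mean stays put across ranges, center your final slider there. If it follows the midpoint, keep the range wide.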